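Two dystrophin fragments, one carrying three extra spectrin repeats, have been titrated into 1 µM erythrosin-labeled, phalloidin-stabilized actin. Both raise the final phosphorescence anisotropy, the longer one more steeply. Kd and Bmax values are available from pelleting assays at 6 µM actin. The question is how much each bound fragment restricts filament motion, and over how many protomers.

Each decay gives an angular amplitude, θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))], from its initial and final anisotropies. Suppose v molecules are bound per protomer, randomly placed, each restricting n protomers. A protomer escapes with probability about (1 − v)^n, so averaging bare (θ0) and restricted (θsat) protomers gives

θ(v) = θsat − (θsat − θ0)(1 − v)^n.

At low occupancy, θ0 − θ ≈ (θ0 − θsat)nv. The signal therefore fixes only the product nv, and doubling the assumed v roughly halves n.

Constants fitted at 6 µM actin are apparent and might overpredict one fragment's occupancy at 1 µM twofold while describing the other correctly. Depletion correction cannot repair this, because neglecting depletion errs toward underprediction.

Consequently, measure v by cosedimenting each fragment with 1 µM actin throughout the titration range, matching label, phalloidin, buffer and temperature. Use sixfold larger volumes to preserve pellet size. Evidence for failed transfer is limited, so overlay the predictions to check yours. Then fit, reporting maximal restriction and approximate n separately, and claim cooperativity only if the curve clearly beats a line.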